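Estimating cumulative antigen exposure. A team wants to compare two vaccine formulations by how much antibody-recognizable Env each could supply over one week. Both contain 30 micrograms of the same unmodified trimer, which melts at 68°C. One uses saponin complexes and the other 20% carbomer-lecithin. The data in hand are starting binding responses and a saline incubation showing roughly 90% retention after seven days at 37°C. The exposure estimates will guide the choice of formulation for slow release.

Exposure is the dose multiplied by the area under the fractional retention curve, so the answer depends on using the right curve. A modest discount on saline stability will badly overestimate the carbomer-lecithin value. That adjuvant can abolish detectable binding to unfixed, thermostable trimers within three days, while saponin leaves roughly half at seven.

A straight decline to half gives about 160 microgram-days for saponin. A straight decline to zero at day three gives 45 for carbomer-lecithin, and the true value could be much lower. Assign no lingering contribution to monomer epitopes, since CD4-binding-site recognition is lost along with the apex.

These planning figures rest on few trimers and should be replaced by measurements. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, continuing to day seven where signal remains. Divide each antibody's linear-range response by its untreated starting response, confirm integrity on native gels, and integrate by the trapezoidal rule.

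For prolonged release, favor saponin or test cross-linked protein. The calculation describes survival in vitro and cannot establish that either vaccine will fail in animals.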